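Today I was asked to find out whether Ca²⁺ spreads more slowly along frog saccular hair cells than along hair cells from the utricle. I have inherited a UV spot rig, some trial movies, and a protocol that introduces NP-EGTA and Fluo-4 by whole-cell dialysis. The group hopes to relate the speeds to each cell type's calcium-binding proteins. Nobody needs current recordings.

If native buffers are the interest, I can't afford to wash them out. The pipette would also keep adding fresh cage, itself a chelator, and probably soak up Ca²⁺ nearby. That could slow the spread severalfold and make it depend on direction. I would rather have unknown concentrations, so I'll use AM esters and leave the cells unpatched.

I'll dilute 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM to 20 µM each, with 250 µM sulfinpyrazone. Rodent explants take 40 minutes at 37°C, but my frog tissue needs amphibian saline and cooler loading, so I must work out the timing.

After three rinses, I'll flash one end with a 5 µm spot, starting near 5 ms. I'll calculate (F − F₀)/F₀ from the preflash mean and fit distance against half-rise time.

Both organs should share a loading batch, and I'll match response amplitudes. Esters still add buffering, and uptake might differ between organs. The sink is only an inference, so I'll also check whether the inherited movies really give slower speeds.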